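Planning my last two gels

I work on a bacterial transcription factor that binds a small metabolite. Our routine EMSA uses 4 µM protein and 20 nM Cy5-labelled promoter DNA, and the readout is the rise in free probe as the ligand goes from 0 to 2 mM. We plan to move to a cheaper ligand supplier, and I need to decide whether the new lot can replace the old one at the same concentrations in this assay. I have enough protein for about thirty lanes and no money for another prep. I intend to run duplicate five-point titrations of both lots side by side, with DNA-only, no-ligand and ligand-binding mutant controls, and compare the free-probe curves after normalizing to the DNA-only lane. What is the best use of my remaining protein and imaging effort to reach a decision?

A cheaper lot could bring different counterions, residual acid or metals along with the metabolite, and at 2 mM these might release DNA without using the ligand pocket. Your binding mutant already tests for that, provided it sees the top concentration of each lot. If it stays bound while the wild type lets go, nonspecific disruption is unlikely.

A contaminant could also dim Cy5, which would matter because you normalize to a DNA-only lane. However, electrophoresis should separate most small molecules from the probe before imaging, and lasting damage to the dye would show as a weaker shifted band in those same mutant lanes. I see no need for another control there.

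The large excess of protein over DNA means the midpoint should not be read as a ligand binding constant, since much of the protein must be occupied before free probe appears. That does not undermine your comparison. You want to know whether the lots behave alike in this assay, so 4 µM is the right concentration to use. Free probe is also a sound readout, because complexes that smear or stick in the wells are harder to measure, and release during the run should affect equivalent lots equally.

The numbers fit. Each gel can hold five concentrations of each lot, one no-ligand lane, the mutant alone and with each lot, and DNA alone. That makes fifteen lanes per gel and twenty-eight containing protein overall, even counting the mutant against your supply. Putting one complete replicate of both lots on each gel keeps gel differences from masquerading as lot differences. Duplicates will not establish equivalence within a few percent, but I would expect them to reveal a change large enough to matter in routine use.

Go ahead with your plan. Use your existing curves to put about three of the five concentrations on the rising part, since a weaker lot can look identical at the plateau, and scan both gels below detector saturation. If the curves agree within your usual repeat variation and the mutant stays bound, switch suppliers at the same concentrations.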